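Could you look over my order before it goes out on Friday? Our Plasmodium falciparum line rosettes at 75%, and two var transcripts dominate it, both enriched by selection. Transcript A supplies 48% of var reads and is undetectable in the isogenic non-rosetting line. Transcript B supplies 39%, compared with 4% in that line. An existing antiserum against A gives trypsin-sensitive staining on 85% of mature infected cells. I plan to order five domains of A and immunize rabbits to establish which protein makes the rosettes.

Put NTS-DBLα from both A and B in Friday's order. If cells display both proteins, selection enriches both, so A could be exclusive and stain widely while contributing nothing to rosettes. B's low level in the control does not exclude it.

Make each adjacent CIDR separately as a comparator and second immunogen, and postpone downstream domains.

Incubate uninfected erythrocytes with each protein at 100 µg/ml for an hour on ice. Measure binding by flow cytometry, including known rosetting and non-rosetting NTS-DBLα controls.

Raise IgG against both variants together. Test rosette disruption at 0.1–100 µg/ml for an hour at 37°C, alongside irrelevant-variant IgG.

Stain both lines with every antibody. For stained fractions p and q, at least p + q − 1 of cells react with both. Co-display is uncommon and thinly documented, so distinguish it from cross-reactivity using CIDR antibodies, cross-adsorption and two-color staining.

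Assign the adhesin where staining, binding and disruption agree. Failed disruption alone is inconclusive, but failure in both functional assays points to a passenger.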